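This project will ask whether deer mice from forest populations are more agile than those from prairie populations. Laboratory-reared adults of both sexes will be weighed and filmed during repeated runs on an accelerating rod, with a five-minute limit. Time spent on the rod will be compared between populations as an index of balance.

Good climbers may grip the rod and revolve with it, so later falls need not mean better balance. Stopping at that point, however, could discard a real population difference. We will therefore record the first full passive revolution, count revolutions, and continue until the fall or limit. Time before that revolution (the whole run if none occurs), time afterward, total time and counts will be compared by population and sex, with runs as repeated measures. Divergence beforehand will suggest coordination, whereas divergence only afterward will suggest holding ability or motivation.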